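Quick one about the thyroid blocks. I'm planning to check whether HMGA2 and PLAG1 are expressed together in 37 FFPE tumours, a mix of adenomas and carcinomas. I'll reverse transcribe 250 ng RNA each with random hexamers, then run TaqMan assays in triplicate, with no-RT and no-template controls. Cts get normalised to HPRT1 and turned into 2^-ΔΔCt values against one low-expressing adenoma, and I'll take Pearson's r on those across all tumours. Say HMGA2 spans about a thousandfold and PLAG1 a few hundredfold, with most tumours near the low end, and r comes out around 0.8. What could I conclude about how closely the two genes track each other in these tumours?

Each PCR cycle roughly doubles the product, so Ct is a logarithmic measure, and 2^-ΔΔCt converts it to a linear one. Your thousandfold range is about ten cycles. After conversion, most tumours will bunch near the bottom while a few sit hundreds of units away. Pearson's r is built from products of deviations from the means, so those few will supply nearly all of it.

With your distribution, that matters a great deal. Two or three tumours high in both genes could give an r of 0.8 even if the genes were unrelated in the rest. A shift from 1 to 4 barely registers, whereas a shift from 250 to 1,000 dominates, although both are two cycles. Changing the calibrator won't help, because it only rescales the axes.

So that r would suggest that at least some of the highest expressers are shared, but it wouldn't tell you how closely the genes track across all 37. They may track well, and you can find out from the same data.

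Plot HMGA2 ΔCt against PLAG1 ΔCt, marking adenomas and carcinomas separately, and calculate Pearson's r on those values, along with Spearman's rank correlation. Then see whether the trend survives without the top few tumours. If it does, you can say that expression is correlated across the series. If it collapses, the finding is that a small subset expresses both genes strongly.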